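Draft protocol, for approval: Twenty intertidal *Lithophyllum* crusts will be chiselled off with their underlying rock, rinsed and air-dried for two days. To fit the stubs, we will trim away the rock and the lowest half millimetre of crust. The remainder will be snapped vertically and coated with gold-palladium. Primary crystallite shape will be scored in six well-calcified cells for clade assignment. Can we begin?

Comments: The preparation removes the same anatomical region from every sample. That is harmless for a trait that looks alike throughout, but where appearance depends on position, it can discard the best evidence and leave a consistent bias.

Here the offcut contains the primary hypothallus, and what remains is chiefly perithallus. Crystallites there can resemble shapeless granules, so crusts with rhomboidal plates could be assigned to a granular group. Despite its age, the hypothallus tends to show the most regular plates, and it is the tissue to score. Please revise as follows.

1. Keep the full thickness, and trim the sides to fit the stub.
2. Locate the cells growing directly on the rock. If they are damaged, find secondary hypothallus above a buried conceptacle.
3. Image both hypothallus and perithallus in the first few crusts. Findings vary among labs, so check that the contrast holds in yours.
4. Score the outermost wall layer between neighbouring hypothallial filaments, looking face-on for closely packed rhomboids about 0.3–0.4 µm across.
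5. Where there is no hypothallus, try epithallial and meristem side walls, and enter "undetermined" if they show only irregular grains.
6. Confirm each score in several cells, record its tissue, and compare crusts within that tissue only.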